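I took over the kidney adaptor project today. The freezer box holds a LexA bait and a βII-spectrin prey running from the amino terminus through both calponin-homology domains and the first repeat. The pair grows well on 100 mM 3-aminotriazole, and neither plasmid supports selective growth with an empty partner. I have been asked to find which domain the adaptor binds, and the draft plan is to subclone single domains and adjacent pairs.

Growth like this arises when bait and prey drive enough HIS3 expression to overcome the inhibitor, so the site is evidently accessible. Had the long prey been faint or negative, I would suspect the first helix of the second calponin-homology domain and start a construct just after it. But my prey contains that helix and already interacts strongly, so there is no hidden signal to recover. I will cut between domains as drafted, keep the adjacent pairs to cover junctions, check expression and compare everything with the parent on one titration.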